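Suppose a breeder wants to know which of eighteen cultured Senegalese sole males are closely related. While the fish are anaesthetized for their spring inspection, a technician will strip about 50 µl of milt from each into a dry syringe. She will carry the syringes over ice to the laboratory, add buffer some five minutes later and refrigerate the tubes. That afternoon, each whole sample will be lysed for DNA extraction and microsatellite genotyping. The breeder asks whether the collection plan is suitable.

Question 1. When does it matter that sole milt spends a few minutes undiluted in a dry syringe?

It matters when the sperm need to swim. In cultured Senegalese sole, milt handled that way has lower motility than milt drawn straight into extender, and fewer samples retain any motile sperm after refrigeration. For motility work, the default is to draw one part milt into four parts modified Leibovitz already in the syringe. Premature activation by urine is the likely explanation, with dry handling and traces of seawater as other possibilities.

Question 2. Does that problem affect the breeder's result?

It does not, because every sample is going to be lysed for genotyping. The result depends on which alleles the male carries, and a sperm cell that has stopped swimming contains the same alleles as one that is still able to swim. Whether urine, seawater or the dry syringe takes away motility, five minutes of such exposure does not change a microsatellite genotype. The species, the syringe and the delay all resemble a motility experiment, but the property they damage plays no part in this measurement.

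Question 3. What should the technician do, from tank to result?

She should follow her ordinary routine. She anaesthetizes each male with 60 mg/l MS-222, gently massages the testes and presses along the sperm ducts towards the pore. She collects the milt in a fresh dry syringe labelled with the fish's identity and carries it to the laboratory over ice. There she adds the buffer and refrigerates the tube until the afternoon. She then lyses the sample, extracts the DNA, amplifies the microsatellite panel and calls the alleles, from which she estimates relatedness for each pair of males.

The plan is suitable, and she should collect all eighteen samples in dry syringes as proposed.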